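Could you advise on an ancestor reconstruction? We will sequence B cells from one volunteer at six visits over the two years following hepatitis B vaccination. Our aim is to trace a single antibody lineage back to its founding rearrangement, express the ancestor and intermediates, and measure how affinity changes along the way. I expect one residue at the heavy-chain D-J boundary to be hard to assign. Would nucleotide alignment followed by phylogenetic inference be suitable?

The sequences in a lineage descend from one recombination event in one B cell, with mutations accumulating along the branches. Your samples therefore carry evidence about that founding junction, especially the early, lightly mutated ones.

Uncertain junction residues need different handling when the construct must represent precursors across many future vaccinees. There you would search unexposed repertoires for the commonest residue, which can differ from both the mature and the D-encoded one. You are asking what one volunteer's recombination actually produced, and it may well have produced something rare in other people.

Your plan is thus the right one. Align the nucleotide reads to V, D and J genes, using the volunteer's own alleles where possible. Group the clonal relatives from all six visits, build a tree with a model suited to somatic hypermutation, and infer the root and internal nodes. Report the support for the difficult residue, expressing both versions if two are close. Go ahead and use that inferred ancestor as the start of your affinity series.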